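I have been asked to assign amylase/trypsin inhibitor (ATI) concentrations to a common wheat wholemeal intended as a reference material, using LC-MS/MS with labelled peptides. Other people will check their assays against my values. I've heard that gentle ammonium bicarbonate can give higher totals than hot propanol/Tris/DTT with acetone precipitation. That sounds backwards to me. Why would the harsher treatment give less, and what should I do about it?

The reason hasn't been pinned down. Propanol might be a poor solvent for certain ATIs, or the deficit might come during precipitation or digestion. I therefore can't assume that changing one step would cure it.

What happens is clearer. In some wheat flours the propanol total is lower, with 0.19, 0.53 and WASI well down, CM1 and CM3 also down, and WCI alone much higher. A protein-rich extract is no assurance of high ATI readings.

Since laboratories disagree on the outcome, I need evidence from this batch. I'll extract three 50 mg portions twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, 22°C), centrifuge, and vacuum-dry the pooled supernatants. Three more will take the propanol route. I'll compare each ATI and the total per gram of flour, allowing for any extract left unprecipitated.

Nobody has shown that bicarbonate recovers everything, so my values must state their extraction. I'll assign them with bicarbonate unless propanol proves its equal here, and list WCI under both workflows.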